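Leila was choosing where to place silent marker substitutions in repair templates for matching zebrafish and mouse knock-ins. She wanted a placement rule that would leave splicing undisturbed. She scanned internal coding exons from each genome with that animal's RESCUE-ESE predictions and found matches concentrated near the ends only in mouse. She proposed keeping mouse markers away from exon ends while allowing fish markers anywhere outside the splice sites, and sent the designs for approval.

The order should wait, because the relaxed fish rule rests on an unchecked motif list. Zebrafish exon ends have much the same amino acid preferences as mammalian ones. Yet the zebrafish predictions, mostly high in C and low in A, favour residues avoided there. Her scan could therefore make sensitive positions look safe to edit.

Two checks matter most. The first is composition. Leila should divide each list into shared and species-specific hexamers and compare their bases with coding sequence and with verified enhancers, many of which are A-rich and C-poor.

The second is agreement with the exons themselves. She should trim internal exons to full codons, split them at the midpoint, and fit each amino acid's frequency against distance from each end, using codons 2 to 34. Leucine, serine and arginine each contribute a twofold and a fourfold group, making 23 in all. She should then count each group's codons in all frames of the hexamers, subtract the expectation from random sets drawn at genomic codon frequencies, and divide by the standard deviation of those sets. These scores should rank-correlate negatively with the slopes. If fish and mouse slopes correlate well, a positive sign together with odd composition points to the list.

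In that case she should run the same sign check on the human list and on the small set shared by human and zebrafish, and rescan both animals with each set that passes. She should compare matches per hexamer window between each flank and the core, recording the suspect motifs apart. Unless the species difference survives, both animals need the cautious placement rule.

The distortion is inferred, and the alternative sets lack testing in fish. Some C-rich motifs may also be real enhancers at weak splice sites, so she should spare them where convenient and confirm splicing of the edited alleles by RT-PCR.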